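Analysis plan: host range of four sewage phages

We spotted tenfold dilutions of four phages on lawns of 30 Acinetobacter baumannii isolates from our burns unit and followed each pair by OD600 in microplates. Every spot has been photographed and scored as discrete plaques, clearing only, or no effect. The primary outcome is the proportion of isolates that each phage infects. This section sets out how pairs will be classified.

A phage can multiply on A. baumannii in broth without forming plaques or lowering OD600. Blank and clearing-only pairs will therefore remain unresolved until passaged. We will add about 10^4 PFU/ml to triplicate broth cultures, grow them for three days with two daily 1:100 transfers, and titre filtrates on a separate strain where that phage plaques. Carryover alone would leave about 1 PFU/ml. Detectable titres well above this will count as replication, provided phage-only and bacteria-only controls are clean. Disappearance, despite amplification on a known host, will be reported as "no infection detected".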